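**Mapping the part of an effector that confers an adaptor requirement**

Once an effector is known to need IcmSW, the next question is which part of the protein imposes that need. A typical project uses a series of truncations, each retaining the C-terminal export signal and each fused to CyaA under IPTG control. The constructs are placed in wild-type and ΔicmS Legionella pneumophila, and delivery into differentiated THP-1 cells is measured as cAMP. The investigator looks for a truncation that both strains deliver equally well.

Such a fragment can be recognized only if the mutant's secretion apparatus is intact. In the motile, post-exponential cultures customary for infection, it is not. Cells lacking IcmS lose the coupling protein DotL to the ClpAP protease as stationary phase begins. A fragment freed from its adaptor requirement may then still appear dependent. Growing the wild type to the same stage cancels nothing, because its DotL is stable.

The remedy is to use growing bacteria, in which Dot/Icm is already functional.

1. Establish the timing on your own spectrophotometer. Take hourly samples of both strains from early exponential into stationary phase, and immunoblot equal cell amounts for DotL.
2. Set up the truncations together with RalF, an independent control, and SdeA, a dependent control. Include a secretion-deficient strain for background.
3. Add IPTG in early exponential phase at a concentration giving similar, detectable fusion levels. Allow about 2.5 hours, a practical interval that has not been shown to be optimal.
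4. Collect the cultures in late exponential phase, before density levels off or the mutant's DotL falls. Treat this as the deadline, and move induction earlier if necessary.
5. Wash the bacteria, centrifuge equal numbers onto the host cells and assay cAMP after one hour.
6. Express each construct as (mutant cAMP − background) / (wild-type cAMP − background).

Read the controls first. RalF should lie close to one, with SdeA well below it. Poor RalF export from a mutant that expresses it normally suggests a late harvest. Without a DotL antibody, this control can itself locate the window.

With sound controls, a truncation that raises the ratio toward one has probably lost a region imposing dependence, provided its wild-type signal remains well above background.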